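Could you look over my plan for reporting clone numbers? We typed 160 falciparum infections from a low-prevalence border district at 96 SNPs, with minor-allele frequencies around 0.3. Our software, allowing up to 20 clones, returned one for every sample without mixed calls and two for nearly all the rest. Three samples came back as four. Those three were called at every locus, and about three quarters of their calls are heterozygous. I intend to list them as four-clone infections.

Go ahead and report them as four. With a generous maxCOI, THE REAL McCOIL's categorical method can give very high estimates to samples with few or no heterozygous calls, particularly those with many missing or minor-allele calls. Your homozygous samples all came back as one, and your highest estimates have the heterozygosity to justify them. Four unrelated clones at your allele frequencies predict 1 − 0.3^4 − 0.7^4, or about 75%, which matches your calls. Keep the fit, include all three in the mean, and give the credible intervals and settings as usual.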